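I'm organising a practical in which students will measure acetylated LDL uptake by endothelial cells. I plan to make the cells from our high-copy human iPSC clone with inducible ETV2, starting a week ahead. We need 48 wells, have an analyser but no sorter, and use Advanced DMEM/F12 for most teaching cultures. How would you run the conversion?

With an engineered switch doing the work, it's easy to let the house medium fill the gap in your protocol. Unfortunately, what cells sit in can govern how uniformly a culture converts. LaSR, which is based on your Advanced DMEM/F12, can give only about 30% endothelial cells with ETV2. Your students could end up reading low purity as weak uptake.

Plain DMEM/F12 can give over 90%, and adding insulin lowers that. Why is unclear, and other labs' results are mixed, so rehearse with both bases and check CD31/CD144 on your analyser.

Seed about 200,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. Next day, start three days of plain DMEM/F12 with just 1 µg/mL doxycycline. Tolerate the losses, then regrow the cells in collagen IV-coated class wells, using endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2.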